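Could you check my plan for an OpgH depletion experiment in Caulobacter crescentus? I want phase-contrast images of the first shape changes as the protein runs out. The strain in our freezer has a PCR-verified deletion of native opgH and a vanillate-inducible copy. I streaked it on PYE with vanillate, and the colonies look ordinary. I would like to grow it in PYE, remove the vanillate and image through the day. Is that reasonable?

Yes, go ahead in PYE. That medium causes trouble when you are making an OpgH depletion strain or introducing another construct into one. Those jobs belong in M2G with inducer, possibly because the cells tolerate low osmolarity poorly during transformation and selection. Your strain is already built and verified, and you are adding no DNA. It should grow like wild type in PYE as long as it has vanillate.

1. Grow it at 30°C in PYE with 0.5 mM vanillate to early exponential phase.
2. Pellet the cells and wash them three times in plain PYE, since leftover inducer delays depletion.
3. Split the suspension between two flasks of PYE, and add vanillate to only one.
4. Image both hourly for about eight hours, diluting as needed to keep them growing exponentially.
5. Spot dilutions of the washed cells on PYE with and without vanillate to confirm that the stock still depends on it.

Expect bulges near the stalked pole after roughly five hours without inducer. The induced cells should keep their normal shape.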